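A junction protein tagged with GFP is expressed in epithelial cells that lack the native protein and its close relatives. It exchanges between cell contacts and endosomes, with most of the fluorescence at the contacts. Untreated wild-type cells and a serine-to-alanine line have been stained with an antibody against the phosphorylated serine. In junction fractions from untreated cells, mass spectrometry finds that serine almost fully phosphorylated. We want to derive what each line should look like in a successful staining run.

Let T be the amount of tagged protein in a compartment and f the fraction phosphorylated. The tag reports every molecule, so G = aT. The antibody reports modified molecules plus background, so S = bfT + B, where a and b are detection efficiencies. Eliminating T gives S − B = (b/a)fG.

Staining therefore follows the tag wherever f is substantial and roughly constant. It fails to follow when phosphorylation accompanies departure from a membrane. In that case f is near zero where G is greatest, and a brief internal pool may have to be trapped before wild type stains.

Here f has been measured at the junctions and is close to one. The brightest pool is itself phosphorylated, so untreated wild type is a sound positive control and needs no trapping. For alanine, f is zero and S should equal B.

Outline the junctions using GFP, measure both channels at fixed settings, and estimate B from the alanine line across independent runs. Accept runs in which wild-type staining clearly exceeds B and follows GFP. If wild-type junctions are blank, troubleshoot the staining.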